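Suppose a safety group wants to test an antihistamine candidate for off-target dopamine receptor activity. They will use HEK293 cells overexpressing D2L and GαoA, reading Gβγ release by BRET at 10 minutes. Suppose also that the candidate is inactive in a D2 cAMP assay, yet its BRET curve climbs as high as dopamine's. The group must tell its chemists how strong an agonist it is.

**Does the candidate have dopamine's efficacy?**
That does not follow. In this system, very weak agonists can give full-height curves, even ones that appear silent in cAMP assays.

**Which control shows whether height is informative?**
Titrate the weak agonist aripiprazole beside dopamine to about 10 µM, since the pattern is not the same in every lab. Equal maxima mean that height cannot rank efficacy.

**What should the chemists be told?**
Report D2 agonist activity now, and grade its strength by its maximum relative to dopamine in 10-minute arrestin recruitment with added GRK2.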